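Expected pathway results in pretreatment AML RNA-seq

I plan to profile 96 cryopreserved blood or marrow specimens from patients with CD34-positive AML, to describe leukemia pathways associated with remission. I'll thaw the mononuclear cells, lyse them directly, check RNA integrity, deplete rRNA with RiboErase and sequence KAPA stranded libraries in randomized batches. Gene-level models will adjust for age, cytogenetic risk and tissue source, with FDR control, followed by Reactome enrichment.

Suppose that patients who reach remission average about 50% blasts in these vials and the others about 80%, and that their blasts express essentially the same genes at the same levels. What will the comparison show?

If I follow a T cell in one of these vials, it survives the density separation, is frozen beside the blasts, thaws and releases its RNA into the same lysate. Nothing removes it. Such non-leukemic cells make up 50% of the remission samples and 20% of the others, a 2.5-fold difference.

Could the blasts drown them out, given that resting lymphocytes contain less RNA? If I allow each blast roughly three times as much, normal cells still supply 25% versus 8% of the RNA. Their specific transcripts would differ about threefold, while blast-specific transcripts would be about 20% lower in the remission group.

The blasts also experience thawing stress, but prompt lysis leaves little time for a response, and both groups share that handling, so I expect little effect.

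I therefore expect many significant genes despite identical blasts. Remission will appear enriched for T-cell receptor signaling, cytotoxic and other immune pathways, while non-remission will show more CD34 and other progenitor genes, and probably more cell-cycle activity. Your covariates and FDR control will not remove this real difference in composition. To describe the leukemia itself, I would sort viable CD34-positive blasts before lysis, or at least adjust for blast fraction measured after thawing. Under your assumption, sorting should make the differences largely disappear.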